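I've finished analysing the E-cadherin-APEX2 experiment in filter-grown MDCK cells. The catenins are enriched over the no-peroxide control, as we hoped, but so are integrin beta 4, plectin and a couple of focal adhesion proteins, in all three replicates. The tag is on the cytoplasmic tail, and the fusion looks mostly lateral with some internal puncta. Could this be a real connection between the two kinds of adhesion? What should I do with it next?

It could be, but the likelier explanation is that they share a neighbourhood. Integrin beta 4 and other adhesion proteins occupy the basolateral membrane in MDCK cells, and the bottom of the lateral membrane sits close to the basal adhesions. Plectin also associates with keratins and desmosomes. Your no-peroxide control shows that labelling depends on the reaction, but almost anything accessible to APEX2 will beat it, and bystanders reproduce as well as partners do.

Check which focal adhesion proteins you found, because vinculin, zyxin, LPP and VASP are also known at adherens junctions. Paxillin or talin would be more surprising. The puncta offer another explanation, since cadherins and integrins can pass through the same endosomes.

I'd start with confocal z-stacks of labelled filters, staining for the fusion, biotin, beta 4 and plectin, with parental cells alongside. Overlap at the foot of the lateral membrane suggests adjacent structures, while overlap in EEA1 or Rab11 puncta suggests shared trafficking. If the puncta exceed those of endogenous E-cadherin, use a lower-expressing line. Diffuse biotin staining is normal, since labelled soluble proteins move. If biotin instead peaks basally, away from the fusion, try less biotin-phenol or a shorter reaction, since excess radicals may label distant structures, though this is uncertain in the cytosol.

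The most useful next experiment is a spatial reference, ideally APEX2 on the cytoplasmic tail of an unrelated basolateral protein at similar expression. APEX2-CAAX is an easier, less exact alternative. Run three replicates at matched days of polarisation, and blot the pulldowns before paying for more MS. If beta-catenin stays enriched over the reference while beta 4 and plectin fall to parity, treat them as neighbours.

If they survive, try proximity ligation on the endogenous proteins, then knock out beta 4 or plectin and measure junction recovery after a calcium switch. Check attachment and polarity too, since losing either can disturb junctions indirectly. Until then, I'd report them as proximal proteins.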